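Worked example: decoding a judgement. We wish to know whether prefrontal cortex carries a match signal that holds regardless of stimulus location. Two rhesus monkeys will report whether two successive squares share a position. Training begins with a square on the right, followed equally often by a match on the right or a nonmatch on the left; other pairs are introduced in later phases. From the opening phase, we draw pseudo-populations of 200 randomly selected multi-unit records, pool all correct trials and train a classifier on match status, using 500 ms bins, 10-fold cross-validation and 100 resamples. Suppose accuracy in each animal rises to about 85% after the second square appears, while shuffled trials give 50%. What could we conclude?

Let's write out the trials we actually have. Half are right then right, a match, and half are right then left, a nonmatch. Since we use only the opening phase, the second square's position predicts the label on 100% of trials, and no trial separates the two.

Could position alone deliver 85%? For two equally likely classes, we need their population means about two noise standard deviations apart. With 200 roughly independent records, that takes only about 0.15 standard deviations per record. Alternatively, some 20 records with a modest separation of 0.5 would suffice. Prefrontal neurons commonly distinguish left from right at least that well, and their visual responses begin within roughly 100 ms, so a 500 ms bin blends them with any later judgement. Preparation of the report could contribute too, because on correct trials the choice also follows the label.

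Our checks cannot separate these explanations. Shuffling destroys the position and match relationships together, giving 50% either way, while every fold, resample and animal inherits the same confound.

We can therefore conclude only that prefrontal activity distinguishes the two trial types. We would expect this result even with no match signal, so it says nothing about location invariance. We need later sessions containing right-right, right-left, left-left and left-right in balanced numbers. We can then train on right-first trials and test on left-first trials, and vice versa. A pure second-position code will score below chance, whereas above-chance transfer supports a match signal across locations, provided we also separate it from the response.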